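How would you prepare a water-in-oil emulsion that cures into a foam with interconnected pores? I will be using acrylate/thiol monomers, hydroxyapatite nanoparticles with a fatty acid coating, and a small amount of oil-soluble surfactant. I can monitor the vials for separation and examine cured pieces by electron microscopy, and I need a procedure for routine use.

Keep the particle load moderate, add the water in portions, and shake in monomer-diluted surfactant just ahead of the final one. The emulsion will be stable and its pores will connect. The obvious alternatives fail, though the evidence is preliminary: surfactant before any water prevents stability, and surfactant after all of it leaves pores closed. Findings vary from lab to lab, so compare the three orders at matched dose, dilution and mixing. Look for windows in broken samples, and standardize on the simplest order giving stable, open foam.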